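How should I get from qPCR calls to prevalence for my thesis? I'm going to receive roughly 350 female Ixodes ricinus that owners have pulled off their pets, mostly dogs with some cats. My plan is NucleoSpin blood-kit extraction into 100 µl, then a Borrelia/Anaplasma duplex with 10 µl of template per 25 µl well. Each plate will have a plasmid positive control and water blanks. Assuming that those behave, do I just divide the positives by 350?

Spike some of your negative extracts with both targets before you divide. Your plasmid control shows that the reagents work, but it contains no tick extract. At 10 µl, extracts like yours can stop a target from amplifying at all, even with 10,000 copies added. An infected tick then looks clean and your prevalence comes out too low. The inhibitor hasn't been identified, and not every lab gets the same result, so test it at your own bench.

Run your screen in duplicate as planned, then pull about 20 negatives. Include dogs and cats and every feeding stage, flat ticks too. Don't settle for three or four, as one extract can behave perfectly while the next fails outright.

Make a master mix containing both targets, ideally near the loads you need to detect, but enough that the spike comes up reliably by itself. Run each extract at 10 µl and 2 µl, making up the difference with water, next to a spike-only control. Tally missing curves for each target separately, because one channel can die while the other looks fine. Note any delayed Cq values too.

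You might be tempted to skip this and use 2 µl throughout. That costs sensitivity: roughly half of positive ticks yield fewer than 100 copies in the whole eluate, and at 10 copies, duplicate 2 µl wells catch a third at best. Compromising on 5 µl only reduces the failures.

If the spikes all look normal, use your 10 µl calls and keep doing occasional spikes. If some are still inhibited at 2 µl, try more dilution or another purification and repeat the spike. If they fail or lag at 10 µl but recover at 2 µl, retest every extract negative for either target at 2 µl without spike. For each organism, count the ticks positive at either volume, and divide that by the number tested.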